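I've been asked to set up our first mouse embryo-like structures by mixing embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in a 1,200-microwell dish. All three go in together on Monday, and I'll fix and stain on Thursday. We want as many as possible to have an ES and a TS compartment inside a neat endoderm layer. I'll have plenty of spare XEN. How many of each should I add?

The usual instinct is to add extra XEN for a better coat, but excess XEN can seal off the ES cluster and leave TS outside. That can happen at around ten per structure, though the threshold is unsettled and results differ between labs. I'll check our lines by running five and ten XEN per microwell side by side, scoring direct ES–TS contact as well as coverage. Unless ten consistently gives more correct structures without excluding TS more often, my recipe will be four to five XEN, five to six ES and about fourteen TS per microwell.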